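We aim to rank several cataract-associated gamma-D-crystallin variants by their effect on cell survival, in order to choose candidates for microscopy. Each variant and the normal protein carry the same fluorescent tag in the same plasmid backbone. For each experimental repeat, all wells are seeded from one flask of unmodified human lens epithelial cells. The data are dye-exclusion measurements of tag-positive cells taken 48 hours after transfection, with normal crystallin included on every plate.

Choice of reference. Variants will be normalised directly to normal crystallin. A reference construct can distort comparisons between lines that differ in protein quality control, since it may harm only the deficient line. The lines are then divided by unequal baselines, and a real difference in vulnerability can disappear. In this design, every well in a repeat comes from one unmodified culture. Any cost of expressing normal crystallin enters all the ratios on a plate through the same denominator and cannot change their order. No further baseline is needed for the ranking.

Calculation. We will apply identical singlet and tag-positive gates to all samples and average the viable fractions of technical replicates. Each variant's score will be its viable fraction divided by that of normal crystallin on the same plate.

Reporting. Scores will be summarised across independent repeats with confidence intervals, and comparisons against the normal protein will be adjusted for multiple testing. A score below one indicates toxicity beyond that of normal crystallin in these cells. The variants with consistently lowest scores will go forward to microscopy.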